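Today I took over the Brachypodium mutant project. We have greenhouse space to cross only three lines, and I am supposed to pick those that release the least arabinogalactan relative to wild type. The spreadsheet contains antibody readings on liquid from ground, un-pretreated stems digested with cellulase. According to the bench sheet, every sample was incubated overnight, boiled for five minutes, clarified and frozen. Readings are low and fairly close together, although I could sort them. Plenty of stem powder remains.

Sorting these numbers would rank the lines by what stayed dissolved after boiling. In un-pretreated grass, a few minutes of heat can strip out much of the soluble arabinogalactan signal, along with rhamnogalacturonan-I. Precipitation of protein-linked glycans is the likely explanation, although it is unproven. I cannot assume that every mutant lost the same fraction, and there is no correction factor. The frozen supernatants would have the same defect.

So I will go back to the powder. New digests get 5 minutes on ice, a 15-minute spin at 4,000 × g and 4 °C, and cold filtration through low-binding 0.2 µm filters. I will snap-freeze single-use portions, keep them at −80 °C, and thaw them on ice. Because my question concerns release, every line gets the same dilution.

I also need enzyme-only blanks, replicate no-enzyme controls, and an extra control set that I heat. Only if heated and unheated controls match within replicate scatter will I trust boiling for these antibodies. Otherwise, I will choose the parents from the unheated ranking alone.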